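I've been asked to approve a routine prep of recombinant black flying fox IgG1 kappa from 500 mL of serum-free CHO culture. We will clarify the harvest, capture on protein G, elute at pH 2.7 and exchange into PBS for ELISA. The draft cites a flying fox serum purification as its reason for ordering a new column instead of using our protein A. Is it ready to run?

Bovine IgG is the contaminant everyone asks about, but our medium contains no serum to supply it.

I'm less comfortable with the citation, because it describes a blend and we are making a single species of molecule. What a blend does overall needn't be what each ingredient does. Serum may hold several subclasses with different resin preferences, and we will have only IgG1. Protein G should work, but we would be buying it, and accepting harsher elution, on evidence that can't exclude the resin we own.

In fact, recombinant black flying fox IgG1 comes off either resin as functional antibody. The subclass mixture may be why serum differs, although that hasn't been tested.

I'll hold the order and rewrite the capture step for protein A. We'll wash in 25 mM Tris, 25 mM NaCl, pH 7.4, elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, and neutralise promptly. Since equal yields aren't established, I'll track heavy chain through the load, flow-through and eluate. We'll buy protein G only if substantial intact antibody escapes a column loaded below capacity.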